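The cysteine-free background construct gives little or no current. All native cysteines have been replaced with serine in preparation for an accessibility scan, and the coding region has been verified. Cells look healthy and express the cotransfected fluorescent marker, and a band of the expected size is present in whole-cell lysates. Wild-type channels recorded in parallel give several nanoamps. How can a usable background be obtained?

My best bet is that serine is too polar at one or more buried positions, so the channel misfolds or stays in the ER. A lysate band only shows that the protein is made. Alanine is usually a better replacement, with valine worth trying in transmembrane helices, or whatever residue homologues use at that position.

The next possibility is that you removed an essential cysteine, especially one in an extracellular disulfide. Restore any known or conserved pairs together, since disulfide-bonded cysteines normally won't react with MTS reagents. Less likely, the channel reaches the surface but its gating has shifted, so try stronger voltage steps or more agonist.

Surface biotinylation alongside wild type, with a cytosolic protein as a negative control, will separate poor trafficking from silent surface channels. Meanwhile, try growing the cells at 28 to 30 °C for 24 to 48 hours before recording, which often helps marginal folders.

I would order an alanine/valine version with suspected disulfides retained. In parallel, restore the native cysteines in three or four blocks by swapping in wild-type segments, then test individual positions in whichever block rescues the current. If none does, the damage is probably cumulative, and it is better to work forward from wild type, keeping only tolerated substitutions. Oocytes are a useful fallback for a construct that works but expresses weakly.

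You may not need a completely cysteine-free channel, though, so do this experiment first. Apply your intended reagents to wild type, for example fresh 1 mM MTSET or 10 mM MTSES for one to two minutes, from the relevant side and in both open and closed states. If nothing changes after washout, wild type may serve as it is. Otherwise, remove only the cysteines responsible.

Before scanning, confirm that the final background gates normally and is insensitive to your reagents. Aim for at least a nanoamp, because many introduced cysteines will reduce the current further.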